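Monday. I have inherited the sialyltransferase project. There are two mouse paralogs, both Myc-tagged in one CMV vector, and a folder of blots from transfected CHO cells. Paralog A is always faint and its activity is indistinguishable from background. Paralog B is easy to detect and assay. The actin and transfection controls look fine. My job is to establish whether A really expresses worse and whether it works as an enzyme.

All these blots share one backbone. That feels controlled, but a vector can suit one coding sequence and badly limit its relative, enough to create the entire gap. Neither actin nor the transfection control would show that. I don't know how common it is, since the evidence is slight and the mechanism unresolved, but I can check our pair.

So cloning comes first, ahead of any half-life or translation work. I'll align our vectors from promoter to start codon and pick one with a clearly different 5′ untranslated region. Both paralogs go in, with their Myc tags and Kozak sequences untouched. Moving only A wouldn't tell me whether the gap had changed.

Next I'll make two independent preps of each of the four plasmids and transfect them side by side. I need a lysate dilution series, because I can't use a saturated B band or an A band lost in background.

For each vector I'll work out R = (Myc/actin for A)/(Myc/actin for B), then see whether R differs consistently between vectors over repeat experiments. If it does, I report that relative expression depends on the vector. If it comes close to one, I drop the idea that A is inherently a poor expresser. If A stays low in both, something intrinsic is likelier, and I'll measure mRNA and turnover.

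The activity assay waits until I have matched protein levels on a blot, using different vectors if necessary. I'll subtract the background from empty-vector cells and include a catalytically dead mutant, checking that it expresses normally. A might become measurable and still be the weaker enzyme.

For now, my slide will name the plasmid and say: “A accumulated less than B from this vector in CHO cells. This may reflect the construct and does not establish an intrinsic difference.”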